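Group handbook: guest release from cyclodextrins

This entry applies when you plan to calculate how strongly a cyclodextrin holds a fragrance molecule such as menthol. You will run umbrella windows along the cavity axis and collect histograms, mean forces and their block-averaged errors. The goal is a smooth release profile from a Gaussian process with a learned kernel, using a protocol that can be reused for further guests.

1. Prepare a fit in which histogram noise and force noise are two separate unknowns. For nonaarginine at a bilayer, freezing noise at simulation estimates collapses the learned length scale and increases profile error some sixfold. That makes a check necessary for host–guest work, even with block averaging.
2. Try wide normal priors on the logarithms of both noise levels, the length scale and the amplitude. The noise needs room to exceed sampling error substantially.
3. Marginalize the window offsets, because each histogram has an arbitrary zero. Sample all four parameters using the leave-one-out score plus log priors, and average the profiles to carry their uncertainty forward.
4. Repeat with noise frozen at the block estimates. Leave everything else identical so that any difference traces to the noise treatment.
5. Compare length scales, since values far below the window spacing signal collapse. Compare both curves with a well-sampled weighted histogram profile for one guest, which provides a reference without a kernel.
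6. Adopt inferred noise as the protocol, retaining frozen noise only if the two fits agree without collapse.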